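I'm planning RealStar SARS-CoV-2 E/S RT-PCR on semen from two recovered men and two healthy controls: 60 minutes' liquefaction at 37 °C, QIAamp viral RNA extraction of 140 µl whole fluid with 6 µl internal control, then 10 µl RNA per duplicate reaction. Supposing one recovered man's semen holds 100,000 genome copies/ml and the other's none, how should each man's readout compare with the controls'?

The starting point is how much target reaches each well. At 100,000 copies/ml, 140 µl of semen contains 14,000 copies. Assuming a 60 µl eluate, each 10 µl reaction receives about 2,300 copies at full recovery, against a detection limit of roughly ten or a few tens of copies.

Semen is viscous and rich in protein, polyamines and nucleases, so it could reduce recovery or inhibit amplification. However, liquefaction lowers the viscosity, guanidinium lysis inactivates nucleases, and the silica washes remove most inhibitors. A false negative would require roughly a hundredfold loss, whereas a few-fold loss is more plausible and would cost only one or two cycles. Severe interference would also delay or abolish the internal control, provided it is added to the lysis buffer or lysate as usual.

That control cannot report degradation during the preceding hour at 37 °C. Free RNA would be vulnerable then, but genomes inside virions or cells are largely protected, making loss of 99% of the target unlikely.

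The man carrying 100,000 copies/ml should therefore be clearly positive for both E and S in both duplicates, with Ct values roughly in the high twenties to low thirties. The recovered man with no virus should be indistinguishable from the two healthy controls, showing no E or S amplification and a valid internal control signal.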